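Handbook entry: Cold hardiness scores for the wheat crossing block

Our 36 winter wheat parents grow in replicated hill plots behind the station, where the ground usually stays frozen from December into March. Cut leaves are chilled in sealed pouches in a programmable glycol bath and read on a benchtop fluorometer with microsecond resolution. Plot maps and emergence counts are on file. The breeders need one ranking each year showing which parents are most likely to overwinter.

The usual approach is to cut leaves as soon as plants have hardened and compare Fv/Fm. However, freshly hardened wheat leaves predict survival poorly, and Fv/Fm is an inconsistent guide. Precise bath control fixes neither problem.

1. Schedule collection for late winter, after weeks of natural frost and before spring growth. This choice matters most. Photosynthetic membranes may need freezing episodes before they reflect whole-plant tolerance, although that explanation is unproven.
2. Take about ten visibly undamaged leaves per parent across its plots, so that neither existing injury nor one patch of soil dominates.
3. Seal them with ice, which starts freezing and prevents supercooling.
4. Cover the bath to exclude light. Cool from 0 to −18 °C at 1.5 °C per hour, hold for four hours, and return to 2 °C at the same rate. Put a probe in one pouch, because leaves can lag behind the bath.
5. Dark-adapt for 30 minutes at room temperature to open the reaction centers. Record Fo, F300 (300 µs), FJ (2 ms) and Fm under a saturating pulse.
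6. Calculate φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo).
7. Rank on TRo/CS = φPo × Fo, ETo/CS = φPo(1 − VJ)Fo, RC/CSo = φPo(VJ/Mo)Fo and RC/CSm = φPo(VJ/Mo)Fm. Higher values indicate hardier parents.
8. Screen each date's run by correlating parent means of all four with dissipation, DIo/CS = Fo − TRo/CS. This needs no survival data. Expect roughly −0.4 to −0.8. Positive or mixed signs suggest incomplete acclimation, so collect again later.
9. If that passes, look for positive correlations with ETo/RC = (Mo/VJ)(1 − VJ), usually above 0.7. Their absence warns of heavy field damage but does not by itself invalidate the ranking.
10. Confirm key parents by whole-plant regrowth, because both screens were devised in hindsight.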